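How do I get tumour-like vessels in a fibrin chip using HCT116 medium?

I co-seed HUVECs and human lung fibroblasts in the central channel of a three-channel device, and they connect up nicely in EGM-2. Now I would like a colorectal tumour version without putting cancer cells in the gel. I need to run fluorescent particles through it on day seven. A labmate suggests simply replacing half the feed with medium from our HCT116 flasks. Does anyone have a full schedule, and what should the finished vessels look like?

Replace about a third of the feed. With half or more, the vessels go on sprouting and enlarging instead of settling, and you cannot count on getting particles through. Around two-thirds, the whole culture is liable to separate from the chamber walls. Avoid choosing the dose from a well-plate marker such as αvβ3, which keeps climbing at concentrations that ruin perfusion.

To prepare your stock, grow about one million HCT116 cells in 20 mL of medium for five days, then remove the debris.

On day zero, seed the chips and give complete EGM-2. On day one, switch all of them, including controls, to medium made without the VEGF and FGF aliquots. From day two, combine 1 mL of stock with every 2 mL of fresh medium. Put the remaining supplements into that fresh medium at 1.5 times their usual concentration so that they finish at normal strength.

Each day, reset the reservoir levels about 10 mm apart and reverse the flow. You want a few micrometres per second through the gel. Change millilitre-scale reservoirs every two days, and consider daily changes for much smaller ones.

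On day seven, check that 70 kDa dextran crosses before adding particles. Expect twisting, bulbous vessels about 50% wider than unconditioned ones and covering slightly more area, possibly with no difference in total length or junction density. A somewhat fragmented appearance around day five is normal. Cut the dose if the gel detaches or the dextran will not pass.

Two things deserve a pilot. The dose limit is qualitative and derives from just one colorectal line in DMEM with 10% serum, so try fractions near and below one-third, with matched cell-free medium to reveal carry-over effects. Also, while early withdrawal is the schedule this dose is known to work with, some labs grow perfusable unconditioned networks on full supplements. Run both schedules with and without HCT116 medium, particularly if your controls perfuse badly, and keep a combination that looks abnormal yet flows consistently.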